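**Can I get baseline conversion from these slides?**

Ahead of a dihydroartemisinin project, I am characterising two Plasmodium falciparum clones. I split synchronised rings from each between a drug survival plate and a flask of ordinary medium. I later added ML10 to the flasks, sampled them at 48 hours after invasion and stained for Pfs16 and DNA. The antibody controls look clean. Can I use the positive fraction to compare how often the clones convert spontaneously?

Yes, you can score the slides you have.

The case that calls for more work is staining rings' later stages within the very cycle in which they received dihydroartemisinin. The drug may turn on some gametocyte genes in parasites that never develop sexually, raising Pfs16 positivity without a detectable gain in gametocytes. An increase there needs support from recognisable day-4 gametocytes or an independent reporter.

Your slides came from the flasks of ordinary medium. Only the survival plate received dihydroartemisinin, so it cannot have affected the parasites you stained.

Use the DNA stain to find infected cells, and count each parasite once, however many nuclei it has. For each clone, calculate:

Conversion (%) = 100 × Pfs16-positive parasites / all parasites counted.

ML10 keeps schizonts from rupturing, so new rings will not swell your denominator. Apply the same positivity threshold to both clones, preferably on coded slides, and repeat with independent cultures because baseline conversion varies with culture conditions. Report the values as spontaneous conversion measured by Pfs16 staining.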